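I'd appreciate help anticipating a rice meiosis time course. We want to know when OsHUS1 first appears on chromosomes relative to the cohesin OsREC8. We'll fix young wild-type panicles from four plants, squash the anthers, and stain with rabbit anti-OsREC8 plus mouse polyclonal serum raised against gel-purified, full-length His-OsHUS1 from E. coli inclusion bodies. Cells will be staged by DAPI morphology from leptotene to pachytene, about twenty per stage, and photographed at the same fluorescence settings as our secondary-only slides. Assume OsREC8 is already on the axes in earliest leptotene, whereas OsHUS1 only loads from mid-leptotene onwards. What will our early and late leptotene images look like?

OsREC8 marks the chromosome axes, while HUS1 belongs to the 9-1-1 clamp, which loads at processed DNA breaks. OsHUS1 should therefore form discrete spots on chromosomes that already carry OsREC8, and the rabbit and mouse primaries allow separate detection.

One concern is that the serum might recognise other nuclear proteins or stick to chromatin, which secondary-only slides cannot reveal. To obscure the order, however, it would have to produce distinct chromosomal foci in early leptotene, comparable to real ones. Gel purification removes most contaminants, and those remaining are bacterial, so nothing here points to such a reaction. General stickiness would more likely give a similar haze at every stage. Preimmune serum, or an Oshus1 mutant if available, would help if unexpected early foci appeared.

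A denatured immunogen could also yield antibodies that miss the folded protein. A polyclonal serum against the full-length sequence covers many epitopes, though, so complete failure in fixed cells is unlikely.

Early leptotene nuclei should show OsREC8 as dotted or thin, tangled threads within the DAPI-stained chromatin, with no convincing OsHUS1 foci. That channel should be dim, although perhaps slightly hazier than the secondary-only slides. Late leptotene nuclei should show more continuous, still largely unpaired OsREC8 threads, now bearing punctate OsHUS1 foci on or beside them. Because DAPI staging divides a continuous process, cells near mid-leptotene may have only a few weak foci, but the series should show OsREC8 arriving first.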